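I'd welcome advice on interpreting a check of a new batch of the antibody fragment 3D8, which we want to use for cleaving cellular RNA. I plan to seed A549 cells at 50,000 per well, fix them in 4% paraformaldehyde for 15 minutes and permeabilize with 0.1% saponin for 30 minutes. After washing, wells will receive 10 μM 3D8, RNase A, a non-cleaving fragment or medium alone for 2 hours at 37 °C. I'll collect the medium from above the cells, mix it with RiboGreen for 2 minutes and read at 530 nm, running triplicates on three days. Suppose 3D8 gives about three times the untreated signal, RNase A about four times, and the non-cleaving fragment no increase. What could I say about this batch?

Let's follow the signal. Fixation holds most RNA in place, and cutting frees fragments into the medium. RNase A shows that this release is detectable, while the non-cleaving fragment argues that simply adding such a protein doesn't dislodge it.

Could we be seeing DNA instead? RiboGreen binds it, and 3D8 can cut it. But DNA would have to supply most of the increase to overturn our reading. It sits in crosslinked chromatin, behind a nuclear envelope that saponin permeabilizes poorly, whereas cytoplasmic RNA is abundant and much more accessible. Any spontaneous leakage also appears in the untreated wells. We would therefore expect DNA to contribute little.

Could the preparation bring its own fluorescent nucleic acid? It would need enough to rival the RNA released from the cells, which is unlikely if it is well purified. A cell-free well containing 3D8 checks that cheaply.

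We can reasonably say that this batch is active, cleaving and releasing RNA from fixed, permeabilized A549 cells. Its increase over background is about two-thirds that of RNase A, although this endpoint isn't a ratio of catalytic rates. Entry and activity in living cells remain separate questions.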